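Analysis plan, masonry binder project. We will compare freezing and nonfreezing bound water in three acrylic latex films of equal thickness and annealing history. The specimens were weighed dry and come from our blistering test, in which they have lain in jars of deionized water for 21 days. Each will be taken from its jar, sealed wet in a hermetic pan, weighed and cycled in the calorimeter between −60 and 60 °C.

Bound water is underestimated when dry film first meets water in the pan, probably because penetration takes days. About a week of immersion is the remedy. These specimens have already had three weeks, so we will scan them as scheduled.

After heating, cooling and reheating at 5 °C/min, we will integrate the next cooling scan, dividing each heat by a stated crystallization enthalpy. The peak near −20 °C gives free water, the signal around −40 to −50 °C gives freezing bound water, and the remainder is nonfreezing. We will report 21-day values per gram of dry polymer.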